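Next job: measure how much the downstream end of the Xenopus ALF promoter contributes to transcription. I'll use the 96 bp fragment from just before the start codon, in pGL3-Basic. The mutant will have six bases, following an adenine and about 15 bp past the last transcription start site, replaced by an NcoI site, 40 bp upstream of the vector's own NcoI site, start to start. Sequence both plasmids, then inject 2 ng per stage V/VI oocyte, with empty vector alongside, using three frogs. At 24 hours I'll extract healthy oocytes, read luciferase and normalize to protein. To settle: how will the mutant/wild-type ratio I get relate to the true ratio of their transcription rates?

Let's follow the plasmid into the oocyte. Once it reaches the nucleus, it gathers chromatin and is transcribed over the following hours, while the healthy oocyte stays arrested. Delivery will vary, and protein normalisation won't correct that, but both constructs face the same conditions, so we expect scatter without a consistent bias.

Now let's ride along with the RNA. Our mutation lies downstream of every start site, so all the mutant transcripts carry it into the cytoplasm. Six changed leader bases would often matter little, but NcoI is CCATGG, and with the preceding adenine we have written ACCAUGG. That is a start codon in an excellent Kozak context.

A small ribosomal subunit loads at the cap, scans, and meets this AUG first. The luciferase AUG sits within the vector's NcoI site, 40 bases further on. Since 40 is not a multiple of three, a ribosome starting early is in the wrong frame. It either stops shortly before the luciferase start, with little room to reinitiate, or runs past it. Our new AUG is only about 17 bases from the nearest cap, which may allow some leaky scanning, but most ribosomes should still be captured, particularly on longer transcripts. As a rough estimate, we lose severalfold to tenfold or more of the luciferase per message, and the RNA may also be less stable. That could equal or exceed the promoter effect we are seeking.

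Our mutant/wild-type ratio will therefore fall well below the true transcription ratio, and could show a large drop even if transcription is unchanged. We should remake the substitution without introducing an ATG, ideally in two different versions, and measure correctly initiated RNA by primer extension against a co-injected reference. Injecting matched capped RNAs would reveal the translational penalty of the existing mutant.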